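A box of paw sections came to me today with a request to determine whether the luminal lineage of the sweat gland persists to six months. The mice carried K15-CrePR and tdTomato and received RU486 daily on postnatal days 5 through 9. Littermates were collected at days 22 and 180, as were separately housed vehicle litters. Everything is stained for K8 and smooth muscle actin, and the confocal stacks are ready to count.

Most people would begin by counting red cells at both ages and reading them as the luminal lineage, and that is the right approach here. I would hesitate if the drug had been given to adults, because K15-CrePR then also marks myoepithelial cells, even after just two days of dosing. These animals were treated while their glands were still forming, when the driver appears selective for luminal cells. Later broadening of promoter activity should add no label without RU486, apart from leak.

I will therefore go ahead with the counts, keeping coil, duct and epidermis separate. For each mouse, I will record the proportion of K8-positive coil cells that are red and compare day 180 with day 22. Labeling that remains clearly above the matched vehicle level supports persistence.

Early selectivity has not been consistent across labs, and the existing stains let me verify it as I count. At day 22, red actin-positive myoepithelial cells divided by all red coil cells should be near zero. Nothing in the dosing record calls for a new cohort.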